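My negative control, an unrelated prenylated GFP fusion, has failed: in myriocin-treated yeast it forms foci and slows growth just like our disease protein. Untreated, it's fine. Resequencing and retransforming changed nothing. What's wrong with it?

Probably nothing is wrong with it. Your control is more likely telling you that myriocin makes yeast sensitive to overexpressed membrane-targeted proteins generally. Sphingolipid depletion alters membrane organization and trafficking, so even harmless anchored GFP can form foci and become toxic. For now, you can't call this phenotype specific to your disease protein, or treat its foci as evidence of specific aggregation.

The quickest test is to compare both fusions with empty vector, GFP alone, versions with the prenylated cysteine changed to serine, and a nonprenylated membrane binder such as GFP-Lact-C2. Use the same vector and promoter, check levels by western blot, and run imaging and growth curves in vehicle and at roughly a quarter, half and all of your usual myriocin dose. Compare growth with empty vector at each dose, because myriocin slows growth by itself.

If only the prenylated proteins respond, the anchor is the likely cause. If Lact-C2 also forms foci and slows growth, suspect a broader membrane effect. If GFP alone does it, look to expression burden or tag clustering, and switch to monomeric GFP on a CEN plasmid with a weaker promoter. If empty vector grows just as poorly, the growth defect is simply the drug, so lower the dose.

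Then titrate expression of both fusions and divide treated by untreated growth for each. Score foci separately, since they can be widespread with little toxicity. Only an effect beyond the control's at matched abundance is a candidate for specificity. A disease variant compared with its normal counterpart would be stronger evidence if both bind membranes equally, since a weaker binder can escape just by staying cytosolic. Colocalization with FM4-64 for endocytic compartments and Hsp104 for aggregates will help show whether the two kinds of foci are even the same thing.

Keep this control and report it. If the proteins match throughout, describe a general defect in handling membrane-targeted proteins and find another readout for disease specificity, though matching phenotypes don't prove a shared mechanism.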